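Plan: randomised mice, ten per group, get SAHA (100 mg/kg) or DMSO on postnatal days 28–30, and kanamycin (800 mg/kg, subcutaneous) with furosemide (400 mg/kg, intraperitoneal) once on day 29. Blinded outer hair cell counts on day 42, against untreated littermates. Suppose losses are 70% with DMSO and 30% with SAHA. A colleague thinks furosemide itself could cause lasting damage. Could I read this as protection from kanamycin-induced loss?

Furosemide acts on the stria vascularis, where it inhibits the Na-K-2Cl cotransporter, causes swelling and lowers the endocochlear potential. Hearing can fall sharply, but after a single dose the potential largely recovers over hours and the swelling subsides over the following days. It is included because it greatly increases aminoglycoside entry into the cochlear fluids, allowing one kanamycin injection to destroy outer hair cells in mice, which are otherwise fairly resistant.

For the colleague's concern to change the interpretation, furosemide alone would have to kill a substantial share of outer hair cells, and SAHA would have to be preventing those deaths. The difference to be explained is 40 percentage points. Although 400 mg/kg is a large dose, a single exposure is expected to cause little or no outer hair cell loss without the aminoglycoside. Any lingering strial injury would matter more for hearing thresholds than for these counts, which record whether cells are present 13 days later.

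Both groups also receive the same furosemide dose, so a small background loss would be shared and would not create the gap between them. Randomisation and blinded counting support attributing that gap to SAHA, while the untreated littermates supply the normal cell number. A furosemide-only group would be expected to resemble those littermates, and the conclusion does not depend on adding one.

The comparison should use each mouse as the unit and matched positions along the cochlea, with a confidence interval for the difference. Going from 70% to 30% loss means that survival rises from 30% to 70%, and that about 57% of the expected loss is prevented.

Yes, provided that gap is clear against the variation between mice, it can be read as SAHA protecting outer hair cells from kanamycin-induced loss in the furosemide-potentiated model, as assessed on day 42.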